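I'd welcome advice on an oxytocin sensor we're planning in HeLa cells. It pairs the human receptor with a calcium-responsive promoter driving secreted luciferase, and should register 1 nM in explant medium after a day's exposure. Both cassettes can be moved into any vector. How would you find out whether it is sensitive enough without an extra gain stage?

Think first about gene dosage, since your readout pools secretion from every cell in the well. Where copy number ranges widely, some cells probably contribute mostly background and others hardly respond, and the total may be a poor guide to the design.

Ordinary transient co-transfection would give you such a population. It can inflate the EC50 of a HEK-293T angiotensin II sensor more than a hundredfold. Whether oxytocin sensing in HeLa suffers likewise is unknown, but you could end up rebuilding a sound circuit.

I would therefore make a receptor-integrated pool, as plasmid titration won't remove the variation. Move the receptor into a selectable transposon, add transposase, and select until untransfected controls are dead. Supply the reporter, then measure EC50 alongside co-transfected cells under identical conditions, which should reveal any shift. Reserve the gain stage for the case where stable cells still can't distinguish 1 nM from vehicle in explant medium.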